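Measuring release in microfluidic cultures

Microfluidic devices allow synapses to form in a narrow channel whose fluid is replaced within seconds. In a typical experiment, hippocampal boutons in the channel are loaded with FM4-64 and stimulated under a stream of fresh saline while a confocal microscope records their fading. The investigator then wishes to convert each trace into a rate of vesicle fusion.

A direct fit can underestimate that rate. Even rapid flow removes only dissolved dye, and FM4-64 may cling to fused membrane until it is retrieved. Retaining half the dye roughly halves the estimate.

Perfuse a β-cyclodextrin scavenger, such as Captisol at about 1 mM, during the wash, the baseline and, crucially, the entire stimulus train. Because the evidence varies between laboratories, verify clearance in the device itself. With scavenger present, the rapidly dissociating dye FM2-10 should destain no faster than FM4-64. If it is faster, improve clearance before fitting.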